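Dear colleague,

An ice bucket can make an antibody seem specific to one species. One that blocks the human cell-death protein BAK after cold incubation binds mouse BAK too slowly to do likewise. Warm the mixture beforehand, and it inhibits that too.

A sonicator can mislead as well. Settings that leave plain nanobeads separate in culture medium can, for reasons unknown, clump aminated beads, so that a handling effect passes for a surface effect. Each time, a standard step suits only some of the things compared.

That brings me to your proposal.

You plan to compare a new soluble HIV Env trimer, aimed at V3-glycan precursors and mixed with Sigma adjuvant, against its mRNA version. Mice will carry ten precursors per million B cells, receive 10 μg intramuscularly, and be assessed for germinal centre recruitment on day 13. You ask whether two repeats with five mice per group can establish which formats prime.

You too are holding a step constant across materials that may need different things, and repetition reproduces any resulting bias. Your route could be the ice bucket or sonicator, with the protein as its casualty. More mice would then only make you surer of a false negative.

I suspect the protein because Env apex trimer in that adjuvant gives almost no priming of rare precursors intramuscularly, although the same dose works intraperitoneally. Whether yours does so needs checking. Before settling replicates, pilot 10 μg intraperitoneally, in 100 μL each of PBS and adjuvant mixed for at least 25 minutes, and read spleens on day 13. Treat intramuscular protein as your route control, reading its inguinal nodes alongside the mRNA group's. Then size the repeats from the variation under a route that works.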